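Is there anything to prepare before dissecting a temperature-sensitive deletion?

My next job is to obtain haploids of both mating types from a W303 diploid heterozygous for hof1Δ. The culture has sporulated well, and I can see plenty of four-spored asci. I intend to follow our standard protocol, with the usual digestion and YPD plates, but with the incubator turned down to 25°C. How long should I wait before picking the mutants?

Waiting will not help on those plates, because hof1Δ spores in W303 die on YPD at 25°C. Rich medium sounds gentle, yet it is synthetic glucose medium that lets most of them grow at that temperature. Pour fully supplemented, nonselective synthetic plates, place the spores straight onto them, and look for small colonies after about four to seven days at 25°C. Keep those conditions for every later patch, cross and stock culture, as the growing cells also suffer on YPD. This evidence covers one deletion in one background, so test other mutants on both media.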